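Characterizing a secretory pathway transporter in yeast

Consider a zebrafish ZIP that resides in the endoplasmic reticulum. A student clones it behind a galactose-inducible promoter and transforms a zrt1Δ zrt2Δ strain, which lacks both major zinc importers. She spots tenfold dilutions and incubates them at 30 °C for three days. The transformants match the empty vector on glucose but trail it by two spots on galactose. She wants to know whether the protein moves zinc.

Test whether the cell-permeable chelator TPEN restores growth. Spot both strains on galactose plates with and without 20 µM TPEN, using less if the vector strain falters. Count the result as rescue only if the ZIP strain outgrows its own untreated spots, because harming the control also closes the gap. EDTA is a poor substitute, as it mainly restricts external zinc.

It is natural to blame protein burden or a zinc-starved ER. Yet an organellar ZIP releases zinc into the cytosol, and the excess can apparently slow even an uptake mutant. Withdrawing zinc should relieve neither burden nor starvation, which makes rescue informative. Poorer growth on 3 mM ZnCl₂ offers only supporting evidence, since a sick strain may tolerate any second stress badly. Better growth on zinc would instead suggest ER depletion.

Describe TPEN rescue as consistent with zinc transport into the cytosol. The pattern is known from a single transporter, and TPEN binds other metals, so check that zinc add-back reverses the rescue and include a transport-dead mutant.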